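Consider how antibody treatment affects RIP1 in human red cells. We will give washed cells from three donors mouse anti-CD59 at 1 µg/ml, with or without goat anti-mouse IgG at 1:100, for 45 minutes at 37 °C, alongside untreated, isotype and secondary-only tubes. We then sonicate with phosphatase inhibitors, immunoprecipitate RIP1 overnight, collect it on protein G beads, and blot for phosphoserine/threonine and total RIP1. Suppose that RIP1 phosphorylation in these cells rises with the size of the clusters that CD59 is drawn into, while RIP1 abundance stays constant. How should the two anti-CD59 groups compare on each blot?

A bivalent anti-CD59 antibody alone can link CD59 molecules mainly into pairs or small groups. Polyclonal goat anti-mouse IgG then bridges those antibodies into much larger patches. Under the stated supposition, adding the secondary should increase RIP1 phosphorylation without changing the amount of RIP1.

Antibody coating or the clustering of any membrane protein might itself cause signalling. The isotype and secondary-only tubes test nonspecific antibody effects, although neither clusters another surface protein. Such a control would be needed to claim that the response is unique to CD59, but its absence does not alter this comparison, in which dependence on cluster size is given. Washed red cells also lack Fc receptors and have little complement available, making those routes unlikely.

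The treatment antibodies could also follow the lysate onto protein G, competing for beads or contributing bands. Microgram quantities are small against the usual bead capacity, and reduced heavy and light chains run near 50 and 25 kDa, clear of RIP1 at about 75 kDa. Large clusters might retain some RIP1 in insoluble material, but sonication should disperse most of it, and the total RIP1 blot would reveal any substantial difference in recovery.

Anti-CD59 plus secondary should therefore give a stronger phosphoserine/threonine band at the RIP1 position than anti-CD59 alone, while the total RIP1 bands should be about equal. The primary-only group should lie at or somewhat above the untreated, isotype and secondary-only baseline. The ratio of phosphorylated to total RIP1 should be highest with crosslinking, although the supposition does not fix the size of the increase.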